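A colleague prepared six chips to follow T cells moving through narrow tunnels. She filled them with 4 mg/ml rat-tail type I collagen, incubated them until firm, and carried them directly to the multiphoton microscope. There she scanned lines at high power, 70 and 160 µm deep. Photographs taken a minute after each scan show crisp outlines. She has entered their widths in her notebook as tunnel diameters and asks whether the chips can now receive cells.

These chips should not be seeded on the strength of those photographs, and they will probably need remaking. The laser creates a cavity by inflating a bubble, which may last from under a minute to two hours. Her outlines may therefore show only trapped gas. In collagen that has just gelled, the walls come back together when the bubble collapses. Being firm does not make a gel ready to write.

The essential correction is to leave the set collagen hydrated for about 24 hours before it goes under the laser. With her formulation, she can then expect stable, perfusable tunnels around 8 µm across.

For the repeat, she should apply aminosilane followed by glutaraldehyde to the glass and PDMS to prevent detachment, then cast, set and wait the day. Dose tests belong in equally old gel, separately at 70 and 160 µm, because deeper lines come out thinner. A reasonable start is 1.2–1.4 W at 800 nm through a 40×, 0.8 NA water lens. At constant power, halving the scan speed doubles the dose. She should increase it until hairline tracks give way to 8–10 µm lumens, treating 2 × 10⁵ J/cm² only as a rough guide to that transition.

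After writing, she should let the gas disappear, record diameters from confocal reflectance cross-sections, and confirm that 0.5 µm fluorescent beads travel end to end. Cells go in last because they obstruct beads. A closed tunnel calls for a look at gel age before any talk of clogging or higher pressure. For single-file movement, she can adjust from 8 µm to suit her T cells, balancing harder entry in narrower tunnels against better connectivity but crowding near 12 µm.

Incomplete crosslinking is only the likely explanation, and support for the delay is qualitative. Any shorter wait needs its own check, using identical tunnels in gels of different ages.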